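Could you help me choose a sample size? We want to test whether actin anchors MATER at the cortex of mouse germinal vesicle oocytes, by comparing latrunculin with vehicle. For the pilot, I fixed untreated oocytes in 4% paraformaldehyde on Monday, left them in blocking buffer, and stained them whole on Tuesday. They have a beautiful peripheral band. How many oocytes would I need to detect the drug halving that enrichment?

Establish that the band is real before powering an experiment around it. A night in buffer after paraformaldehyde fixation can by itself give MATER a cortical ring, so your drug comparison could end up measuring a storage effect.

Redo the pilot with a fresh collection. Give it 30 minutes in 4% paraformaldehyde, a wash, 30 minutes in 0.5% Triton X-100, and three five-minute washes in blocking buffer. Stain half straight away, with primary and secondary for one hour each at room temperature, washing after both. Stain the rest identically the next morning. This check matters because the evidence is limited and not every lab sees the effect.

For each cell, calculate mean cortical intensity over mean interior intensity in an unsaturated equatorial plane, leaving out the nucleus. If prompt staining gives roughly one and waiting raises it, your pilot provides no enrichment for latrunculin to halve.

If enrichment survives prompt staining and also appears in sections, calculate sample size from the same-day data, allowing for variation between mice. Then stain both treatment groups on their collection day.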